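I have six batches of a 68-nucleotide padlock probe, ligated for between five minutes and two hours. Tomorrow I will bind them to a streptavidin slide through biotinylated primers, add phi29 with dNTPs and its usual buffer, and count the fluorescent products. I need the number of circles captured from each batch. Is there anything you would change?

Yes, put 15% PEG 4000 in the amplification. Otherwise the DNA smears over the glass into faint shapes with several maxima, and one circle may score as none or several. For each well, mix 27.75 µl water, 15 µl 50% PEG 4000, 5 µl 10× buffer, 1.25 µl 10 mM dNTPs and 1 µl phi29 at 10 U/µl. Seal and keep humid at 37 °C for two hours before washing and staining. Expect approximately one bright, round dot for every bound circle. Compaction oligonucleotides would be a poor replacement.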